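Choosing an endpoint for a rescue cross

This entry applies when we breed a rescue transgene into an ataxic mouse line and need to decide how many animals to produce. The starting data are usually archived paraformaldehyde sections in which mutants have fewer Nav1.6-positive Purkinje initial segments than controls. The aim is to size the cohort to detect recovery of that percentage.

1. Confirm the deficit before calculating power. Fixation and weak antibodies can conceal Nav1.6 more in mutants, so the archive cannot show that there is even a reduction to rescue.
2. Prepare a few fresh mutants and controls. Follow PBS perfusion with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight, to avoid probable masking by paraformaldehyde.
3. Optimize the Nav1.6 antibody until nearly all control segments stain. Evidence for glyoxal alone is thin, so check performance on your own sections.
4. Select segments by the surrounding Kv1.2-positive pinceau, since ankyrin-G fills the granule layer. Use mice aged at least 17 days and verify pinceaux in both genotypes, so that the landmark is dependable.
5. Express Nav1.6-positive segments as a percentage of those selected in each animal. Use this difference and its between-animal variation for sizing, because archived values may exaggerate the effect.
6. If both genotypes approach 100%, choose another endpoint. Consider recording sodium current, which can be low despite normal positive fractions.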